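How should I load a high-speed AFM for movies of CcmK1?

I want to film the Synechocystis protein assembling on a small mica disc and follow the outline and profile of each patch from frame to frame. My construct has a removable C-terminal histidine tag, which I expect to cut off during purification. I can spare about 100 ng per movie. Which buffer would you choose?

Your 100 ng allowance stands out, because it suits tagged CcmK1 only. After cutting, you would need around eightfold more plus magnesium, and would film flat sheets where the tagged form gives dished mosaics. Faster scanning still leaves you working on mica. The surface might flatten naturally curved sheets, or the tag might encourage flat ones to bend, so neither movie would establish native shape. Leave the tag attached and apply 50–100 ng in 2 μL of 10 mM phosphate, 300 mM NaCl, pH 6.5, omitting magnesium.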